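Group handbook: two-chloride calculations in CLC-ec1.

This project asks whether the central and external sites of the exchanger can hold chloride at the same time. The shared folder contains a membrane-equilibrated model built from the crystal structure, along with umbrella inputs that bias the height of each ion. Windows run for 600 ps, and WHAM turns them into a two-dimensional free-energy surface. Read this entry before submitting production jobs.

1. Plot every site-lining residue's side-chain torsions by window. F357 points away from chloride, but its χ1 affects its coordinating amide. Rare flips can erase a stable state despite good histogram overlap.
2. Build separate maps with χ1 near −160° and −70°, restrained throughout just enough to prevent flips. This stops unequilibrated rotamers from mixing.
3. Compute χ1 free-energy profiles at each fixed occupancy, including empty, because an occupancy stabilized by a rotamer should favor it in return.
4. Label each map by rotamer, since their energy zeros are unrelated.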